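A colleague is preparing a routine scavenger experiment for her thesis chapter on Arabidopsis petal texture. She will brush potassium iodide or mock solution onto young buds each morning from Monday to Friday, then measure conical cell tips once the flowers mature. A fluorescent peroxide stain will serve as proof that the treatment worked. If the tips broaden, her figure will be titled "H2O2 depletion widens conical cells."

The mock group is sound, but the design cannot support that title. Besides widening the tips, repeated iodide dosing intensifies superoxide staining in mature Arabidopsis petals. A successful peroxide check would leave that change unseen, so she should not name H2O2 depletion as the sole cause.

The increase has only one dye and no quantification behind it, and the picture across labs is mixed. In ROS-overproducing mutant or pathogen-exposed roots, iodide makes superoxide staining fainter. She needs to establish the direction at her own dose and schedule.

My main request is one additional stain. Using separate petals from several plants per group, she should run 40 µM dihydroethidium for superoxide alongside 10 µM CM-H2DCFDA for peroxide. Both take 30 minutes in 50 mM PBS, pH 7.4, with three washes after CM-H2DCFDA. She should hold acquisition settings constant and measure equivalent epidermal patches against mock.

A higher dihydroethidium signal is the result to prepare for. She should back it up with nitroblue tetrazolium and retitle the figure "Potassium iodide widens conical cells and shifts both H2O2 and superoxide staining."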